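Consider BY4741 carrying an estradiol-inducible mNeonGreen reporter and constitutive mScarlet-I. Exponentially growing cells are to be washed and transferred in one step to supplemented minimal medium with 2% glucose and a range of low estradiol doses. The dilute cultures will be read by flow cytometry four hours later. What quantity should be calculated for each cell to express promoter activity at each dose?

Begin with what produces each signal. After background subtraction, green is G = a × E × g, where a is relative promoter activity, E is the cell's general capacity for expression, and g is the signal obtained per green molecule made. The reference is R = k × E × r, where k is constant and r is the corresponding red yield. Dividing cancels E:

G/R = (a/k) × (g/r).

The ratio therefore follows activity as long as g/r is the same across cells and samples.

That condition fails after a sudden move from glucose to carbon-free or minimal ethanol medium. There, g falls by different amounts in different cells while r holds up, so G/R changes even when a does not.

Here the destination medium contains 2% glucose, and dilute cultures will not exhaust it in four hours. The cells go on growing, and the acidic, poorly surviving group seen after glucose removal does not form. We can treat g/r as constant and keep the benefit of cancelling E. Calculate G/R for every single cell and plot its median against estradiol dose.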